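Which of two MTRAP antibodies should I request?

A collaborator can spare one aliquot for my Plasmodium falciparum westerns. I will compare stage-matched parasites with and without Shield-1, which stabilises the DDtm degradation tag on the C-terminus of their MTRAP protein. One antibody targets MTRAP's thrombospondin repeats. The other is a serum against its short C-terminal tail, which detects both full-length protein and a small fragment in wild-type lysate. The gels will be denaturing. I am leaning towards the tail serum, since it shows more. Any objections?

Ask for the thrombospondin-repeat antibody. On denaturing blots of this parasite, it reveals full-length MTRAP-DDtm, whereas the tail serum misses that fusion. With the serum, you would lack a fusion band even in parasites that contain the protein, and could mistake that for knockdown or failed expression. The repeat antibody does miss the small native fragment, but your question concerns the full-length fusion.

Load untagged parental parasites, tagged parasites grown in 2 μM Shield-1, and tagged parasites grown without it. In the Shield-1 lane, find the band near native MTRAP's apparent mass plus the mass of DDtm. The parent should lack it. If the tagged line also has a native-sized band, look into untagged protein or tag cleavage.

Keep exposures in the linear range and normalise each fusion signal for loading. Divide the value without Shield-1 by the value with it, then subtract from one to obtain the fraction depleted. Serial dilutions of the Shield-1 lysate will show how little you can detect. The tag does not guarantee knockdown, so claim one only if this band gets weaker.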